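It would be easy to watch fly larvae sitting in yeast paste laced with Erwinia, on plain agar, and decide that they don't mind the bacteria. Put the paste on nutrient agar, though, and they leave. The bacteria probably need fresh nutrients to make repellent cues, and yeast alone isn't enough.

My note from this reading is that a supposedly neutral background is also somebody's diet. When it falls short, watching for longer is a poor first response.

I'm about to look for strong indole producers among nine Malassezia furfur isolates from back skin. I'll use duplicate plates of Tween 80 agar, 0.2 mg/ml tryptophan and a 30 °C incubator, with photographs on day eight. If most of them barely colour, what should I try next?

Again a microbe has to manufacture something on a very limited base, and an unmet need would look just like a lack of talent. The yeast stands where Erwinia stood, pigment replaces the repellent, and Tween 80 agar is the bare arena. It can make capable strains look weak at this dose, so I might throw out just what I'm after. Agreement between duplicates wouldn't reassure me, as both share the recipe.

I can't simply copy the fly remedy, because ordinary rich media bring competing nitrogen. This yeast browns best with tryptophan as nitrogen, separate carbon, and inorganic sulfur, whose absence is a plausible but unproven culprit.

My next plates will be peptone-free mDixon, at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Isolates that stay pale will get about ten days on a second base of glucose, salts and lipids, including 0.5 g/l MgSO4, with no peptone or ammonium.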